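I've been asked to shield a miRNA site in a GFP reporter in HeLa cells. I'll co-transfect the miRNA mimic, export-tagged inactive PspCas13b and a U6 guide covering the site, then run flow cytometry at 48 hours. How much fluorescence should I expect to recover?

Two pieces must meet outside the nucleus, and I've arranged travel for one. Undelivered parts look like ineffective parts. I remember that chloroplast membrane proteins can stall in the organelle's fluid in darkened leaf cells, probably lacking a light-driven proton gradient.

My straggler is the guide. U6 transcripts of this kind stay mostly nuclear despite the protein's tag, so I expect weak rescue or none, and might wrongly dismiss the site.

I'll move the spacer into a U1 cassette for capping and export: human U1 promoter, adenosine first, guide in place of the snRNA body, no Sm site or stem-loop 4, native downstream region and 3′ box intact. I'll run it beside U6, with a non-targeting control for each.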